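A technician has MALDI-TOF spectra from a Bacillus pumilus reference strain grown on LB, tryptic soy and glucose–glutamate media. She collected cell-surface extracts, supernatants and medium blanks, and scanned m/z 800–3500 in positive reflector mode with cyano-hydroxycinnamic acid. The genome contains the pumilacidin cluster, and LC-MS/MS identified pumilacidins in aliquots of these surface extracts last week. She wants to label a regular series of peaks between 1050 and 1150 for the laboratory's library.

The labelling procedure follows from the events that create a peak.

First, genes must give rise to a product. This link can fail in type and laboratory strains, which sometimes carry a lipopeptide cluster without making detectable amounts. When a genome or species name is the only evidence, the product is just a candidate, and a known producer should be run alongside. Here, however, LC-MS/MS has found pumilacidins in the very extracts being annotated. Production is established, so ordinary mass matching is appropriate.

The remaining events give the steps.

1. The product distributes between cells and liquid. Pumilacidins stay mainly on cells, so use the surface spectra for the entry and expect weaker supernatant signals.

2. Extraction also collects material from the medium. Compare each spectrum with its blank and set aside shared peaks.

3. The cells make homologues that differ by one methylene group. Singly charged ions therefore fall at m, m + 14, m + 28 and so on. Mark each such ladder between 1050 and 1150.

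4. Each molecule can take up a proton, sodium or potassium. For every neutral mass M established by LC-MS/MS, calculate M + 1.007, M + 22.989 and M + 38.963. Match these within the instrument's calibrated tolerance, grouping the ions about 22 and 38 Da above the protonated form as the same compound.

5. Unrelated molecules can share a mass. Fragment a strong member of the ladder and check that it agrees with the existing identification, allowing for the adduct selected.

6. Cells release other products too. Supernatant peaks at 883.4, 905.4 and 921.4 would suggest bacillibactin, which is too widespread to identify a species. Leave unmatched peaks unassigned.

The technician can then enter the matching series as pumilacidins, together with the strain, medium, harvest time and fraction. She needs no further cultures to justify those labels.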